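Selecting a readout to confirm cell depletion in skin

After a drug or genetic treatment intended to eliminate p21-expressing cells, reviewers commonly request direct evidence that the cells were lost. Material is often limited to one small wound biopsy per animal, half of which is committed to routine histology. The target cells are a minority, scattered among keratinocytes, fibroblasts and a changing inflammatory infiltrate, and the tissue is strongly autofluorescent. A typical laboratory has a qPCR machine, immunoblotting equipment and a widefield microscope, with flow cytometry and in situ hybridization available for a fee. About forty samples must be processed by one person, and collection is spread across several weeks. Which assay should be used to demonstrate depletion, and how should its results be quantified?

I would use p21 immunohistochemistry on sections from the histology half. It costs no extra tissue, shows which cells are lost, and avoids autofluorescence if you use a chromogen. Bulk qPCR and immunoblots dilute rare cells and shift with the infiltrate, while flow cytometry needs fresh digests on every collection day. Uninjured skin also stores Cdkn1a mRNA without making the protein, so RNA is a poor guide to p21-positive cell numbers.

Fix each biopsy for about 24 hours in formalin, store as paraffin blocks, and stain together in batches balanced across groups. For mouse tissue, HUGO291 is a well-established antibody clone. Use heat retrieval, a red chromogen if melanin is present, irradiated tissue as a positive control and ideally knockout tissue as a negative.

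For quantification:

- Take three sections near the wound centre, at least 50 µm apart, and code the slides.
- Outline the epidermis and wound bed separately, excluding scab and follicles. Pooling can hide depletion confined to the dermis.
- Count nuclei in QuPath with one threshold, checked against a few manual counts.
- Report both percentage positive and positive cells per mm², since infiltration changes the denominator.
- Analyse one value per compartment per animal.

Loss of staining could also mean that surviving cells have switched p21 off. To support killing, add cleaved caspase-3 or TUNEL staining in a few animals collected roughly 6 to 24 hours after the first dose. Depletion varies between models and labs, so check p21 counts at 24 hours too. If your model includes a permanent lineage label, loss of previously labelled cells is stronger evidence still.

Test the antibody on spare wound sections first. If it is unconvincing, try another clone before paying for chromogenic Cdkn1a RNAscope on the same blocks. Freeze the other biopsy halves for supporting qPCR, and include uninjured skin in either RNA assay to check the baseline.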